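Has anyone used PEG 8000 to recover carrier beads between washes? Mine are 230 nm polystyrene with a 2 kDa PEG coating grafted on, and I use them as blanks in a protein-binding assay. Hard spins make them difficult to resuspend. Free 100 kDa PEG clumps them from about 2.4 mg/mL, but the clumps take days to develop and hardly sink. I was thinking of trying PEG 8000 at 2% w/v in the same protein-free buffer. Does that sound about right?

You will probably need 10–12% w/v. For PEG-coated polystyrene like yours, a sensible first guess is 40–50 times the 100 kDa threshold by mass, which comes to about 95–120 mg/mL. Don't correct that again for molecular weight.

Your 2% is only 20 mg/mL. It looks reasonable if you scale by overlap concentration, which gives about sevenfold, but that treatment leaves out the soft coating and badly underestimates the dose.

Make a 30% stock. With half of each tube taken up by beads, you can try 0, 4, 6, 8, 10, 12.5 and 15% final. Use your real bead concentration and stay around 20 °C. Tighten the steps near the first tube that separates. If none does, use a larger share of stock with more concentrated beads.

Above onset, you should get the fast settling you want. Dilute the sediment well below that dose to make sure the beads come back.

This rule of thumb comes from scant data on one bead type, so run the small tubes before committing your batch.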